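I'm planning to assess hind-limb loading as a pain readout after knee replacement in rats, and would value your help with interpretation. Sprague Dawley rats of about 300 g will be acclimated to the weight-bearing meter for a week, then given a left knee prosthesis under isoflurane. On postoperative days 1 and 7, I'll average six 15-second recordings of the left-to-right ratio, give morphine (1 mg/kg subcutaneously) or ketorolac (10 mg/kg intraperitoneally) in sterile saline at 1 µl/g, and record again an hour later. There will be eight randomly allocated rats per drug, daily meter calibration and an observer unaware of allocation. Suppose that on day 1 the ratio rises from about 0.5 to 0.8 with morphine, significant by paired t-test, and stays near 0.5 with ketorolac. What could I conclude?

Your meter responds to how the rat divides its weight between its hind paws, so the question is what besides pain relief could move the ratio from 0.5 to 0.8. That is a substantial shift, from about 33% to 44% of hind-limb load on the operated side.

Handling, the injection or familiarity with a second session could change stance, and you have no saline-only group. However, your ketorolac rats have the same surgery, injection volume, delay and retest, and they stay near 0.5. If the procedure alone produced the rise, they should have improved too. The routes differ, but intraperitoneal discomfort from about 0.3 ml would have to persist for an hour and cancel almost the whole improvement, which is unlikely. A week of acclimation also leaves little room for a large practice effect.

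Morphine could also alter posture through sedation, since a drowsy rat slumped against the chamber may load its paws more evenly. At 1 mg/kg subcutaneously, though, you are using a modest analgesic dose, below those that usually cause marked motor impairment. Noting that the rats remain upright and that total hind-paw force is maintained would cover this.

You could reasonably conclude that morphine partly reverses the day 1 loading deficit, which supports the ratio as a pain readout and shows that the asymmetry is not purely mechanical. Compare the changes directly between groups to support the claim that morphine outperformed ketorolac. Ketorolac gave no detectable benefit at 10 mg/kg, one hour after dosing, on day 1. That does not exclude an inflammatory contribution or a response on day 7, and the deficit remaining after morphine could be either residual pain or mechanical limitation.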